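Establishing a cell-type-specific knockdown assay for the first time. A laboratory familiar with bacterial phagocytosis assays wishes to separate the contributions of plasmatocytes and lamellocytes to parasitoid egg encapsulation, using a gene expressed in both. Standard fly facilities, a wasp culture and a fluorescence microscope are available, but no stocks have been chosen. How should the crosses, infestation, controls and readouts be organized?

Drive the same RNAi separately in each cell type and in both. Reasonable starting drivers are eater-Gal4 for plasmatocytes, Tep4-Gal4 (Bloomington 76750) for lamellocytes and He-Gal4 for broad hemocyte knockdown. Tep4-Gal4 starts in progenitors and stays strong in lamellocytes while largely sparing plasmatocytes, whereas MSNF9-Gal4 and the weak atilla-Gal4 may act too late to clear existing protein. First check each with UAS-GFP after parasitization, staining for NimC1 and Atilla to identify plasmatocytes and lamellocytes, respectively.

Cross driver virgins to two independent hairpin lines and a background-matched control hairpin. Include hairpin-only and uninfested controls. Collect eggs for four to six hours at 25°C, then raise larvae at 29°C to strengthen knockdown.

Expose about 50 late second instars to five to ten female wasps for two hours. Use a strain that controls encapsulate well, such as Leptopilina boulardi G486, and pilot this first, because virulent strains suppress the response.

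Examine plasmatocyte attachment to eggs at 12 to 24 hours, hemocyte counts and lamellocyte spreading at 48 hours, and melanized capsules at 72 hours. Score blind, with about 30 larvae per genotype in three independent infestations. Dissect every larva and count only those parasitized, since failed encapsulation looks like no infestation from outside.

The main complication is that plasmatocytes can become lamellocytes and carry knockdown with them, so check the target protein in both. Depletion varies by target, making negatives inconclusive without demonstrated protein loss. If Tep4-Gal4 knockdown lowers lamellocyte numbers, the gene may be needed in progenitors, so retest with MSNF9-Gal4. If separation is poor, use cell-type-specific rescue of a mutant.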